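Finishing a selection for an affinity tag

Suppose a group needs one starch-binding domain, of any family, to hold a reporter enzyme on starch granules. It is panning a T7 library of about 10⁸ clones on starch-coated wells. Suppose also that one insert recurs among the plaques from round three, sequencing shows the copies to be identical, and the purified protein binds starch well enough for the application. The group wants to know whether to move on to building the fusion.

Picked plaques reveal only those clones that have become common in the pool. This matters when the wanted clone is still rare. On mucin, a fucose-binding T7 clone that begins at one in 10⁸ needs six or more rounds to reach about 10%, and a pick at round three or four will probably miss it. Rates for other binders and glycans are not established. A search for rare clones therefore calls for a check with a known binder spiked into insertless phage, and for at least six rounds, with eight being workable unless the control needs more.

Here, however, the group needs a single domain and already has it. Sequencing confirms the recurrence, and the purified protein does the required job. Whether the clone appeared early because it started out abundant or because it enriched quickly makes no difference to its use. Rarer binders may remain unseen, but missing them costs this project nothing.

Neither further rounds nor a spiked control would change the decision. The group should stop panning and build the fusion.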